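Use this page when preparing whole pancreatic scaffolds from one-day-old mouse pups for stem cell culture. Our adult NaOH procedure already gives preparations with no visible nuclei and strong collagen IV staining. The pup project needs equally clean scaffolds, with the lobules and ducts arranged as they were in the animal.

The donors' age is the critical detail. Matrix this young collapses without its cells, even under gentler alkali treatment, so reinforce it first. Agitate throughout, rinsing well with ultrapure water after steps 1 to 4.

1. Immerse freshly dissected organs for 5 minutes at room temperature in fresh 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7. This crosslinks the matrix while cells still hold it open. Exclude Tris and EDTA, which compete in the reaction.
2. Extract lipids in acetone for 2 hours, replacing it halfway. Never do this first, because damaged membranes could admit EDC.
3. Remove cells in 10 mM NaOH. Stop at complete transparency, around 20 minutes, to limit damage.
4. Clear DNA with about 500 U of DNase I for 2 hours at 37°C.
5. Wash out residues for three days in PBS with penicillin and streptomycin, then allow 4 hours in medium before seeding.
6. Verify open acini, continuous laminin and absent nuclei, cytoplasm and E-cadherin against native and uncrosslinked controls, because overtreatment could retain cell proteins.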